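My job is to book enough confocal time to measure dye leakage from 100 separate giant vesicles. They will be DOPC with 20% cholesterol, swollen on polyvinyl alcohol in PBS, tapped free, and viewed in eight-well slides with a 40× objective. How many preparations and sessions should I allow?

Any estimate assumes that each object grown becomes a separate object collected. That fails when conditions make them grow crowded on a support and they come away together.

Plain DOPC in saline forms attached hemispheres that tapping sheds as clusters, although tapping frees singles in low salt. The mechanism is unsettled, and cholesterol may change matters, but PBS makes me suspicious. Counting every ring would overstate my usable yield, and I'd book too little time.

I'll run a pilot first, with two chambers at a sparse 1.3 µg of lipid per cm², each swollen in 1 ml. One gets tapped. In the other, which I expect to do better, I'll gently pipette 200 µl just above the film, with no knocks or sonication. After transfer I'll tally single, clustered and defective vesicles, and base the booking on clean singles from the better method.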